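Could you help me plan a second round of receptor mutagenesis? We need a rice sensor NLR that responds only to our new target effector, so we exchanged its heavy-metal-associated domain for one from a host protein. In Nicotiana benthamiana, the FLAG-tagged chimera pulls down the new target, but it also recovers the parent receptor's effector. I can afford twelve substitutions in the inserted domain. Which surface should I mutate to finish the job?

Your bait still carries the parent's other domains, which may hold the old effector by themselves. If so, all twelve substitutions could leave that band intact, and the switch may already be complete. Before ordering any, make a receptor lacking the integrated domain and blot it alongside parent and chimera against each effector. Test binding to the purified insert, and score cell death with the helper, including no-effector and no-helper spots. If only the new target activates the chimera, skip the mutagenesis, even if both bands remain.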